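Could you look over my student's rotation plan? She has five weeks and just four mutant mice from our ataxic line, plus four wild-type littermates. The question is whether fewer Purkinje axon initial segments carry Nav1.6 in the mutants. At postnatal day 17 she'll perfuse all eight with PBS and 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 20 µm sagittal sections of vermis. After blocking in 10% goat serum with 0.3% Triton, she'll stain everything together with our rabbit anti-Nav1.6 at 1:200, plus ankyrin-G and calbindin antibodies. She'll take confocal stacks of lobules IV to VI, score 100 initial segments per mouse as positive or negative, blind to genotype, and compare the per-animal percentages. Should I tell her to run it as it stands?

With only four mutants, I care most about steps she can't undo. Four animals per group limits sensitivity, but comparing per-animal percentages is correct and can reveal a large effect. Day 17 should be late enough for Nav1.6 at wild-type Purkinje initial segments, and littermates control for age. Ankyrin-G defines the segments independently of the channel, while calbindin should let her notice axons that have lost ankyrin-G. None of that makes me want to change the plan.

The fixation gives me more pause. Perfusion with 4% paraformaldehyde and an overnight postfix suits morphology and abundant proteins such as calbindin. Sodium channels at the initial segment sit in a dense protein scaffold, and their epitopes are often masked by heavy crosslinking, as those of ankyrin-G can be. Triton won't reverse that, and antigen retrieval is an uncertain rescue. This antibody might tolerate it, but nothing stated tells me so.

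Would staining everything together cancel the problem? I don't think so, because the score is positive or negative. Weak staining could push both genotypes toward zero, or turn a modest reduction in channel density into apparent absence. Blinding fixes neither, and all eight brains would already be committed. Lighter fixation makes sections more fragile, but that is manageable with cryoprotected tissue on slides.

I'm fairly confident the overnight postfix is an avoidable risk, so I'd have her switch to perfusion with 2% paraformaldehyde and a postfix of about an hour, keeping the rest as written. Before touching the eight study animals, she should spend about a week taking a spare wild-type mouse of similar age through that protocol, and proceed once nearly all its Purkinje initial segments show clear Nav1.6.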